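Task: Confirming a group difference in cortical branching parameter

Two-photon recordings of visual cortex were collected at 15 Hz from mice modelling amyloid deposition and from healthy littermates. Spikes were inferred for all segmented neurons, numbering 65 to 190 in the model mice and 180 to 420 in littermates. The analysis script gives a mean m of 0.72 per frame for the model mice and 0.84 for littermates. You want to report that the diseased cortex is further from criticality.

A hasty report would credit the disease with a gap that cell yield alone might produce.

Likely cause: Multistep regression withstands randomly lost spikes, but spikes from a fixed set of cells summed into slow frames can pull its estimate down. The shortfall can be severe below approximately 100 neurons.

Check: In every mouse, draw many random subsets at sizes such as 50, 75, 100, 125, 150 and 200, as available. Refit r_k = b·m^k to the lagged regression slopes of their summed activity. If m climbs with size, the original values are not comparable. If all curves are flat, no matching is needed.

Remedy: Mask the genotypes and fix one count where the curves level out. Treat 125 or more as a starting point only, since it derives from one model. Average repeated draws per mouse at that count, and tabulate by genotype the mice with too few cells. Avoid making 65 the main count, because the remaining bias varies with true m. Matching has not been validated directly, so claim a difference only if it persists across counts, including one that restores the excluded mice.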